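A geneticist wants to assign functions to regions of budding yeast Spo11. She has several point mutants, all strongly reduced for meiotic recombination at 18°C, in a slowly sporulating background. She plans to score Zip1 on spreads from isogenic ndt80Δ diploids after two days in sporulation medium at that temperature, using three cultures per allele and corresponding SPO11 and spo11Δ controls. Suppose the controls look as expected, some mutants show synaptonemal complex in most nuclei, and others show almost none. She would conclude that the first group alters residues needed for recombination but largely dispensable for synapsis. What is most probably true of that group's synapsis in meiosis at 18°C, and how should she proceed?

Synaptonemal complex in a recombination-poor mutant could mean that Spo11 has a separable role in synapsis, but I need to consider other routes to that picture. Zip1 polycomplexes could mislead, though they are readily distinguished from lines along chromosomes. Break-independent assembly seems unlikely if the spo11Δ control lacks synapsis, and a good SPO11 control argues against failed staining or poor meiotic entry.

The arrest bothers me more. Synapsis in budding yeast normally depends on recombination initiated by Spo11, and Ndt80 helps close the period in which breaks can form. Without it, cells remain in prophase, and unsynapsed chromosomes remain especially competent for further breakage. A weak enzyme could therefore accumulate enough events to synapse most chromosomes, with the complex then persisting. In an NDT80 cell, that same enzyme might generate too little checkpoint signal to delay exit, so prophase would end with synapsis unfinished.

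Could two days be too short for such catching up, given the cold and the slow background? That might limit it, but I cannot assume so without kinetics, and it could equally explain why the weakest alleles show almost nothing. The controls cannot settle this, since wild type reaches a plateau and the null has no activity to accumulate. The two groups could simply lie on either side of a threshold in residual activity.

I think it most probable that the first group has delayed and incomplete synapsis in ordinary meiosis at 18°C, and that the arrest conceals the defect. I am fairly confident of that direction, less so of its size. Before assigning functions to residues, she should score full, partial and absent synapsis through a time course in NDT80 diploids at 18°C, alongside the arrested strains. She should also measure recombination in those same cultures. Only an allele that synapses on schedule, and better than others with equally reduced recombination, would support her interpretation.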